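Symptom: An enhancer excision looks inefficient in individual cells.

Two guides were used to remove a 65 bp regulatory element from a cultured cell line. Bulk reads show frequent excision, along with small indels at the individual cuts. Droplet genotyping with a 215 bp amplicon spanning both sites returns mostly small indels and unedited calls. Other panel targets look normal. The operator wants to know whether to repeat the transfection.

Likely cause: The excised alleles may be present but undetected. Removing more than about 40 bp from a short amplicon can reduce its recovery in droplet sequencing, even when neither primer site is touched. Here the product is 150 bp, and lengths below approximately 170 bp are questionable. Another transfection would not fix this.

Diagnosis: Recalculate bulk editing with every long deletion counted as unedited. For instance, 75% total editing, of which three fifths is excision, becomes 0.75 × 0.40 = 30%. A droplet result near the recalculated value suggests under-detection. Confirm with matched aliquots that only the long deletions are depleted. Then search the unfiltered reads for the excision junction. Scarce junctions point toward library loss, whereas junctions in cells failing depth or allele-fraction filters point toward calling failure.

Action: Base further runs on the lower figure until excision recovery is demonstrated, and avoid using apparently unedited cells as controls. Test a longer amplicon with reads covering the junction. Neither the mechanism nor this fix is established, so verify any redesign against bulk reads.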